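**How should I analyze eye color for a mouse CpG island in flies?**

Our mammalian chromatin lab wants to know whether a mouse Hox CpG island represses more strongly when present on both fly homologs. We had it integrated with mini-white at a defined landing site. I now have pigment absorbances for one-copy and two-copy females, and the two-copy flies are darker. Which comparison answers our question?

**Best answer**

You need one more line, carrying the identical vector without the island at that same site. Measure both lines together in females of equal age, then calculate:

Score = (island one-copy / island two-copy) / (empty one-copy / empty two-copy).

Propagate all four errors. Scores clearly exceeding 1 indicate pairing-sensitive silencing, while scores near 1 indicate little or none there.

Darker homozygotes don't rule silencing out. At some sites, bare mini-white gives far more than twice the pigment with two copies, so even an island line that doubles could be strongly silenced.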